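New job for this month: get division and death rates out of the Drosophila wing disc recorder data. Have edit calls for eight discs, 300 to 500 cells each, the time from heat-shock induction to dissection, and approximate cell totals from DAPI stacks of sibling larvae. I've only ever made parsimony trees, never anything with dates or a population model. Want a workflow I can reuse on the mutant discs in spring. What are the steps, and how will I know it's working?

I'd use BEAST 2 with TiDeTree, which fits dated trees and rates together, assuming independent, irreversible edits. Leave the topology free, since errors in a frozen parsimony tree may distort dates.

1. Script the input preparation, keeping missing and unedited targets distinct.
2. Split discs into clones founded at induction, setting each origin to the time until dissection.
3. Fit a birth-death model with rates shared across clones. Constrain sampling using cells recovered over DAPI totals, since division, death and sampling can't all be estimated freely. Uneven recovery can make that fraction misleading, so also estimate it and compare net growth.
4. Start with one disc and two chains, requiring agreement and ESS above 200.
5. Simulate matching datasets and check that you recover their rates.

Expect doubling roughly every 8 to 15 hours, slowing late, little wild-type death, and implied cell totals near your DAPI counts. If death just mirrors its prior, report net growth. Collect separate counts and timings for the mutants, which often develop late.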